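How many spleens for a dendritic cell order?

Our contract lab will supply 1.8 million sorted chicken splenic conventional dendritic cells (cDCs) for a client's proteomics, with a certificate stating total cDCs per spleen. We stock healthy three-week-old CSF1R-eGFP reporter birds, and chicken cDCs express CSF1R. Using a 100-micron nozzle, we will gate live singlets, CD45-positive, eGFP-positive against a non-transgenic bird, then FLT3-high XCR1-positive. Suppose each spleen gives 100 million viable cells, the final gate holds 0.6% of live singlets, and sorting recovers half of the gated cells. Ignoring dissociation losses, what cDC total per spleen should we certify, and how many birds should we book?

Taking 0.6% of 100 million gives me 600,000 gated cells per spleen, and recovering half leaves 300,000 in the tube. Six birds therefore meet the order exactly, while seven give 2.1 million and tolerate a shortfall of about 14%. Sorting losses affect the booking, but they don't reduce the number that was in the spleen.

The certificate says total cDCs, though, so I need each upstream gate to retain essentially all of them. CD45 should, and a 100-micron nozzle is suitably gentle, with its losses already counted in recovery. FLT3-high XCR1-positive is a reasonable definition of chicken cDCs, and I wouldn't add a mammalian-style correction for a second subset.

The eGFP gate is less secure. Expression of endogenous CSF1R doesn't guarantee that a transgene is detectably active in every cDC, since reporter output can vary with maturation or silencing. A non-transgenic bird shows where background ends, but cannot show how many real cDCs fall below that line. If the reporter marked, say, three quarters, the true total would be 800,000, and the sorted cells would look just as pure. That would leave the delivery count intact while making the certificate wrong. The antibodies are already in the tube, so counting without the eGFP gate takes no additional birds or reagents.

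Book seven birds, which I am fairly confident will fill the order. Treat 600,000 per spleen as the eGFP-positive count and only a lower bound on the total, because incomplete reporter labelling is an unmeasured risk. Certify the total from the same acquisition files with the eGFP gate removed, multiplying the CD45-positive, FLT3-high, XCR1-positive fraction of live singlets by 100 million.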